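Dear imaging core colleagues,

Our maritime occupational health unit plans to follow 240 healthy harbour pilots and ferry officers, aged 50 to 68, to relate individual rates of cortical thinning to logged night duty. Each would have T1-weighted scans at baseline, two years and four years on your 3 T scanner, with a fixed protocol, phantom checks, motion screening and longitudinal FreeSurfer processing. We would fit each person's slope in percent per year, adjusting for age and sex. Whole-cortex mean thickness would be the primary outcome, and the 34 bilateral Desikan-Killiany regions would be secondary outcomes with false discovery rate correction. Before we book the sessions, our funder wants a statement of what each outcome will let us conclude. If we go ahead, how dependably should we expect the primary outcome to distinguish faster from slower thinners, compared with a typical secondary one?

Telling faster from slower thinners depends on how widely true slopes differ relative to the error in each slope. With scans at zero, two and four years, slope error is the single-scan error divided by about 2.8. For illustration, a 1 percent scan error gives about 0.35 percent per year. If true slopes had a standard deviation of 0.2 percent per year, only a quarter of the observed variance would be real. I would expect a narrow spread in your cohort, since people who keep passing maritime medicals and return for every scan are unlikely to include many rapid decliners.

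It is tempting to assume that the whole-cortex mean escapes this by averaging, so I have to consider what remains in that average. Local segmentation errors largely cancel, which helps. However, hydration, subtle motion, head position and tissue contrast can shift apparent thickness across much of the cortex in one session, and those errors pass straight through. Meanwhile, one person may thin mostly in temporal cortex and another in frontal cortex, and averaging erases much of that real difference. The mean can therefore lose signal as well as noise. It may reproduce a person's thickness very well while ranking their rate of change no better than a typical region, and possibly worse.

Your safeguards remove only part of this. Phantoms catch geometric drift but cannot track a participant's physiology, and motion screening leaves the milder movement in. Longitudinal FreeSurfer reduces processing variability but cannot undo a difference present in the images. A recent night shift could also alter hydration and stillness, tying the error to your exposure, so I would book scans at a consistent hour after a few nights off duty.

I am fairly sure individual slopes will be noisy, and much less sure which outcome will come out ahead. I would tell the funder to expect poor to moderate discrimination between individuals from the primary outcome, with no assured advantage over a typical region. Keep it as primary because it provides one prespecified test of an average association with night duty, and use the regions to suggest where that association lies. Neither should be promised to classify individuals, and a null result would leave a modest effect possible.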